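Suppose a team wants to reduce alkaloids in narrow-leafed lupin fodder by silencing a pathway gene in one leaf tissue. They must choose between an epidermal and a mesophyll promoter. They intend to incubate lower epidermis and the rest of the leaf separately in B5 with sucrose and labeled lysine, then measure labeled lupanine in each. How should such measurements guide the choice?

Begin with what an extract contains:

Labeled lupanine found = amount made + amount imported − amount lost.

Isolation removes import, but the reading tracks synthesis only if loss is small. In one high-alkaloid cultivar, peels lose nearly all their alkaloids within six hours in this medium. A low reading could therefore select the wrong promoter.

Why they lose them is unresolved. Cells might die, metabolize the alkaloids, export them, or stay healthy while the compounds wash out. Different conditions might rescue peel feeding, but avoiding peel incubation requires no choice among these explanations.

Accordingly, feed whole leaves 5 mM labeled lysine in water through the petiole. Peel and immediately freeze both fractions at 0, 6, 10, 18 and 24 hours. Compare labeled lupanine and percent labeling, using labeled lysine to assess supply. This succeeds for lupanine, with no established margin over isolated peels.

Import is now back in the equation, so add biosynthetic gene qPCR and mass spectrometry imaging at 6 and 10 hours. Pick the promoter for the tissue on which these measurements converge.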